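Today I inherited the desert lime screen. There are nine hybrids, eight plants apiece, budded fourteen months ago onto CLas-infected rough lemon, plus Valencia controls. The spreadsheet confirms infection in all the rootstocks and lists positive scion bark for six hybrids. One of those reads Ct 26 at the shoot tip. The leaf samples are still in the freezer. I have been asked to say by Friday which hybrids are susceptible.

What would make me believe that a hybrid is susceptible? Bark alone cannot, because it shares phloem with an infected rootstock, and my assay would count imported cells, including dead ones. Even that strong tip reading could belong to a scion with negative leaves and noninfectious budwood. All six stay unresolved.

I'll run the frozen midribs first, provisionally calling Ct up to 34 positive and 34–36 suspect, then resample midribs and flush through the second year.

I also need to know whether the wood transmits. Before the rootstocks decline, I'll graft two 3–5 cm apical pieces per plant onto healthy sweet orange, assaying part of each. Recipients get tip-pruned at three months and leaf-tested at 12 and 24.

Cutting back comes last. I'll leave 5 cm above the union to draw bacteria into regrowth and test new leaves after 30 days. Valencia must turn positive in all these tests.

Friday's report will reserve "susceptible" for repeatable leaf infection or Valencia-like transmission. Hybrids that end up positive only in stems will be "apparently resistant" and monitored, since I cannot exclude low-level infection.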